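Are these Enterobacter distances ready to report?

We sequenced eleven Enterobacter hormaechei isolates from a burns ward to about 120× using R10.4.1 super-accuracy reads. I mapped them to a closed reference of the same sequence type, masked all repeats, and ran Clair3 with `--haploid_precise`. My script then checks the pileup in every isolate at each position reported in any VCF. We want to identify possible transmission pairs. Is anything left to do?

Every position your script checks was nominated by Clair3. With that flag, it can label a well-supported SNP heterozygous and silently omit it. Your script repairs the loss when another isolate retains the call, but a SNP omitted from all its carriers never gets examined, so patients can appear more closely linked than they are.

Run PACU or BCFtools on the same alignments. Filter each caller separately, starting near 0.8 allele frequency and choosing quality thresholds from its own scores. Feed the union of sites to your script, recording N wherever a clear majority on both strands is lacking. For disputed positions, rerun Clair3 without the flag and reinstate heterozygous calls only when the other caller and pileup agree. Taking them all introduces more mistakes than it corrects.

Your mask also sacrifices usable SNPs, so release repeats with unique mapping and normal depth.

Mapping remains a sensible default, though you should compare some isolates with Illumina and examine borderline pairs using polished assemblies. This rescue procedure has not been benchmarked, so inspect the recovered sites.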